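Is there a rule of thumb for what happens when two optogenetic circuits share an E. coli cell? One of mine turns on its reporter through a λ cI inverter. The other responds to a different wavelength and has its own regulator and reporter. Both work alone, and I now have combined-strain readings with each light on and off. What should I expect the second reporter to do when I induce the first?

It may rise, although ribosome competition predicts a fall. An inverter makes the most cI while its output is off, and cI can suppress circuits never designed to respond to it. Induction relieves that suppression.

List the expected cI level in every condition. Keeping the second circuit induced, divide its background-corrected fluorescence per OD with the inverter output on by that with it off. Above one suggests suppression, and below one suggests burden. Evidence is limited and pairings differ, so repeat without the inverter. If the dependence disappears, the inverter is implicated.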